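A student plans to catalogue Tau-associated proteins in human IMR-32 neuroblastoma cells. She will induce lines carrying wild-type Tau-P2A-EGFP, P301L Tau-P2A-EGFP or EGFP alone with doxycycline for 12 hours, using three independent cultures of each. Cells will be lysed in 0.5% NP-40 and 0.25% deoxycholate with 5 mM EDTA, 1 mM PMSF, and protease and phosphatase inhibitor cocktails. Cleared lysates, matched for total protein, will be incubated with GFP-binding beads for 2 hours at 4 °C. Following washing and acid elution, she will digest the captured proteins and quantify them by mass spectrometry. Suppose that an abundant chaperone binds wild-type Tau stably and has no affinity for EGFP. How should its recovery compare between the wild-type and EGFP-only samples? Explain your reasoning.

P2A is a ribosome-skipping peptide. During translation, the ribosome fails to form the peptide bond between its final glycine and proline, releases the upstream protein and continues with the downstream one. Tau-P2A-EGFP therefore yields mainly two separate proteins: Tau with a short P2A remnant, and free EGFP.

Could degradation of the fusion leave the beads carrying fragments or free tag? Cold lysis with EDTA and protease inhibitors should limit proteolysis, but this hardly matters here, because most Tau is never attached to EGFP in the first place. The beads will capture free EGFP, while Tau and its bound chaperone remain in the supernatant.

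The chaperone should therefore be recovered at low, broadly similar levels in the wild-type and EGFP-only samples, mostly through nonspecific sticking of an abundant protein to the beads. Skipping is not perfectly efficient, so a small amount of uncleaved fusion could give some enrichment, but far less than a true fusion would. A lack of enrichment would say nothing against the chaperone binding Tau, and the P301L comparison has the same flaw.

She should use a direct Tau-EGFP fusion without P2A, or immunoprecipitate Tau from the existing lines with an anti-Tau antibody. An anti-GFP blot of the present lysates should confirm the problem by showing mainly free EGFP at about 27 kDa.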